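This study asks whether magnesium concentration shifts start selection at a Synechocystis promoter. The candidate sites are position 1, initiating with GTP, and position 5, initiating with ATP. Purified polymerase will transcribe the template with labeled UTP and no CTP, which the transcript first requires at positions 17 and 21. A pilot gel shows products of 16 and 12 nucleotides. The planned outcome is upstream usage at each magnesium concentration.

Comparing the two band intensities is the natural first analysis, but it only sets an upper limit. Downstream transcripts that leak past position 17 and stop at 21 are also 16 nucleotides long.

At every magnesium concentration, we will therefore label downstream 5′ ends with [γ-32P]ATP, alongside an inactive-enzyme control, and measure the long-to-short ratio r. From the matched body-labeled long band we will subtract rSn, where S is short-band signal per labeled phosphate and n counts the read-through product's labeled phosphates. Only the remainder will be attributed to position 1.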